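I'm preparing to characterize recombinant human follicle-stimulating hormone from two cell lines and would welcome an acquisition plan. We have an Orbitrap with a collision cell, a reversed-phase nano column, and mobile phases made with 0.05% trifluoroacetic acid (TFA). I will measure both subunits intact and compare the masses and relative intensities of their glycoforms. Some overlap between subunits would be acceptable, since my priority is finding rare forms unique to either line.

Settle how much signal goes into TFA adducts before comparing the lines, because adducts crowd the spectrum and can hide rare forms.

My first candidate is All Ion Fragmentation (AIF) at the lowest collision energy. With recombinant human chorionic gonadotropin (hCG) on an Exactive Plus, that means 10 eV, and gives abundant alpha glycoforms roughly a tenth of the adduct-to-parent ratio and six times the signal. Your hormone is related, but the benefit isn't established for it.

Begin with three injections of one sample, leaving the column and source alone. Use no dissociation, then in-source collision-induced dissociation, then minimum-energy AIF. The in-source mode deserves a test because it works for some glycoproteins, although in one hCG setup even maximum voltage does nothing to the ratio.

In each run, measure a strong, a medium and a weak glycoform. Record the parent intensity and divide the adduct intensity by it. At charge z, adducts sit n × 113.993/z higher, for n of one to three.

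Next, check whether either mode shifts the distribution towards fewer sialic acids than the undissociated run shows. Peaks 291.095 Da apart occur naturally, so judge their proportions. Reject a mode that shifts them.

If adducts remain troublesome, don't count on halving TFA or mixing it equally with difluoroacetic acid (DFA), since both leave adducts on hCG. Test 0.05% DFA alone with AIF still on. For hCG, adducts become mostly undetectable and more glycoforms appear, though the subunits partly co-elute. Going to 0.1% recovers separation but sacrifices some weak forms. Reselect charge states, expecting a rise of about one, and look for DFA adducts at n × 96.002/z.

Keep your present method if adducts are negligible and signal is sufficient. Otherwise, take the best mode that preserves the pattern and, since you can tolerate overlap, adopt 0.05% DFA for both lines if it clears the remaining interference.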